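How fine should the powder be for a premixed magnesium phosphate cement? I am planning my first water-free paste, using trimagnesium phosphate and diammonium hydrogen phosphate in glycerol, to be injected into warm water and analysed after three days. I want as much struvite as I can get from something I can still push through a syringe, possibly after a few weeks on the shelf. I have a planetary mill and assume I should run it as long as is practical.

Stop at a median of about 13 µm. Going down to 3.5 µm costs about nine tenths of your three-day struvite, triples the dittmarite and more than doubles injection force, all without reducing leftover powder. Dittmarite carries one crystal water where struvite carries six, and presumably forms because the setting paste gets too little water.

To make the powder, sieve Mg3(PO4)2 to 355 µm or less and dry-mill 125 g for 1 h with four 25 mm zirconia balls. Combine 6 g with 1.5 g of diammonium hydrogen phosphate (median 67 µm) and 3.2 g of glycerol, which gives 2.95 g of powder per mL. Set it in water at 37 °C. Some dittmarite and about two fifths unreacted powder are normal.

If it is too hard to inject, make fines separately. Mill 125 g for 16 h in 125 mL of ethanol with 100 zirconia balls of 7–10 mm, and dry the product. Then use 4.5 g of coarse and 1.5 g of fine powder in the same recipe. You lose some struvite, but the paste holds together better and needs about a third of the force when fresh. Go beyond a quarter only if cohesion matters more to you than struvite or force.

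Watch the shelf time, because the blend's force climbs four- to fivefold in a month. Measure it in your actual syringe after your actual storage period. Drying the powders and glycerol before mixing might curb the rise. The syringe matters a lot too: moving from a 13.6 mm barrel with a 2 mm outlet to a 10.6 mm barrel with a 3 mm outlet lowers the blend's force roughly tenfold.

If you change the carrier, proportions or specimen size, compare coarse and fine versions by X-ray diffraction after three days at your intended thickness. For your stored, high-struvite paste, start with coarse powder in a narrow syringe with a wide outlet.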